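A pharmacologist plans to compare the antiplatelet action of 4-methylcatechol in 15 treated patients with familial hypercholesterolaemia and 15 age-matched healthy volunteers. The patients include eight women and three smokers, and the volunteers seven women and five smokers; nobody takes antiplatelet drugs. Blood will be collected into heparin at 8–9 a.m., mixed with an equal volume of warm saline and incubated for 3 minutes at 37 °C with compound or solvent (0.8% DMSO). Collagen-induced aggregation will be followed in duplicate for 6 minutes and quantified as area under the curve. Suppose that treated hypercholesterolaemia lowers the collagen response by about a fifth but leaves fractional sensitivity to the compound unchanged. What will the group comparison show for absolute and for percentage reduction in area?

The final area depends on how much compound reaches the platelets and how strongly they respond to collagen. Along the way, 4-methylcatechol can bind plasma proteins, enter red cells, become methylated or oxidise. These losses could lower its free concentration, but both groups get the same dilution and brief incubation. They would need to differ substantially between groups to matter, and there is little reason to expect that. Heparin, saline and DMSO are likewise shared, and each donor's solvent run accounts for their effects on baseline aggregation.

Smoking can alter platelet reactivity, and the controls include more smokers. However, five versus three is a difference of only 13 percentage points. Even if smoking changed the response by 30%, the group means would separate by only roughly 4%. Creating a 20% gap would require smokers to respond more than twice as strongly as nonsmokers, which is implausible. A pure baseline effect would also cancel in the percentage calculation.

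That leaves the arithmetic. If volunteers give 100 area units with solvent and patients give 80, a concentration that halves aggregation leaves 50 and 40. The absolute reductions are then 50 and 40 units, while both percentage reductions are 50%.

Expect the patients' absolute reduction to be about a fifth smaller and their percentage reduction to be essentially the same, although 15 per group may not resolve the absolute difference statistically. Use percentage inhibition against each donor's solvent control to compare sensitivity, since the smaller absolute drop simply reflects the lower starting response.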